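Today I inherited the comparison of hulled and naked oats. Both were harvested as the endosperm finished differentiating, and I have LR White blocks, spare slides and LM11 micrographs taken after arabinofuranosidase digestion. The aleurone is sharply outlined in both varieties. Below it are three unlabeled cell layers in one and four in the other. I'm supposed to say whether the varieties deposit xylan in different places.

Before counting dark layers, I need to know whether the antibody could bind there. LM11 needs an accessible backbone, and the enzyme only takes off arabinose. In oat of this age, those very layers can remain blank after digestion yet label strongly after alkali. I could be comparing masking between varieties.

I'll give fresh sections 30 minutes in 2 M urea, rinse well with PBS, and try 0.1 M NaOH for 30–60 minutes at room temperature. I'll vary strength and time and keep the gentlest condition where signal levels off without sections lifting. After washing to neutrality and blocking for 30 minutes in 1% BSA, I'll apply LM11 for an hour on the bench and overnight at 4 °C.

Neighboring sections will get enzyme or buffer alone, all photographed at one exposure. On unmasked sections, both xylanase and antibody preabsorbed with wheat arabinoxylan should leave no signal.

The variety comparison will rest on the NaOH slides. Acetylation is my likeliest explanation, but I can't claim it, since alkali also cleaves ferulate esters and loosens walls.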